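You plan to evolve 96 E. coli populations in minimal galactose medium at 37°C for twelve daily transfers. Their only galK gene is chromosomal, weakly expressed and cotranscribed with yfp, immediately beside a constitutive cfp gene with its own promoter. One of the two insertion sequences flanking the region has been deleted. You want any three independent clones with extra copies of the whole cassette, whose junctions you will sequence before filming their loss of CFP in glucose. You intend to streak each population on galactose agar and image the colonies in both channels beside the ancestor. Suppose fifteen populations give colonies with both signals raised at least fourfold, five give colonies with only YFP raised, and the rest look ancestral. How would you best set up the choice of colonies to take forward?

The two colors separate the likely routes to better growth on galactose. A mutation that strengthens galK transcription should raise YFP, whereas extra copies of the whole cassette should raise CFP as well. That makes the fifteen populations with both signals raised my natural candidates.

Could CFP rise without extra copies? The genes are adjacent, so strong transcription might spill over into cfp. However, the five populations with only YFP raised show that higher expression does not automatically carry CFP with it. Thicker colonies or slower growth can brighten both channels, but a fourfold rise beside the ancestor on the same agar is a lot to explain that way. An occasional impostor remains possible, yet I will sequence junctions before filming, so it would cost me one candidate without entering my results. A separate copy number screen would add little.

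Deleting one insertion sequence removes the easy route to duplication through recombination between the flanking repeats. Amplifications should therefore be rarer and have varied endpoints, and some of the colonies with only YFP raised could carry amplifications that omit cfp. My threshold may also miss simple duplications. Those omissions would matter if I were estimating how often amplification evolves, but I need only three clones with the whole cassette, and bright ones will be easier to film.

Two colonies from one population could be siblings, so I should take only one from each. Even separate populations could inherit a duplication from a shared starter culture, but the planned sequencing would flag that possibility as identical junctions. Tandem arrays also shrink readily without selection, which is the very behavior I want to film, so the clones belong on galactose until then.

I am confident that the screen is adequate as it stands. I will pick one well-isolated colony, bright in both channels, from each of three of the fifteen populations, grow and freeze them from galactose medium, and sequence their junctions as planned. The other twelve populations provide replacements if I need any.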